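What leaves with the rubbish? Biologists spin ground-up worms to clear debris, but without detergent the spin also removes membrane-bound proteins. A protein that has merely moved onto membranes in a mutant can seem to have dwindled.

Software that separates a genome's two parental copies can discard ends that don't align, probably because the copies differ there. Their divergence is then understated. Both cleanups remove a particular kind of material.

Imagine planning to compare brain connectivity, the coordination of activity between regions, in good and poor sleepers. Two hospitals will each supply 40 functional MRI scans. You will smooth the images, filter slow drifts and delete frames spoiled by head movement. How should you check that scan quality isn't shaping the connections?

Here too, something distinctive is discarded, so anything measured afterwards describes only the survivors. Deleted frames are the debris and unaligned ends. Average the head motion in the rest, and a fidgeter may resemble a still sleeper, despite having noisier or biased connectivity. A check on that average alone could falsely reassure you.

These discards should stay out, but they need counting. For each person, record average retained motion, frames deleted and proportion kept. Within each hospital, correlate all three with every connection. Shuffle each measure among people to see what chance produces, and aim for over 95% overlap between real and shuffled distributions. If any measure fails, revisit noise removal or participant exclusions, and recheck before comparing sleepers.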